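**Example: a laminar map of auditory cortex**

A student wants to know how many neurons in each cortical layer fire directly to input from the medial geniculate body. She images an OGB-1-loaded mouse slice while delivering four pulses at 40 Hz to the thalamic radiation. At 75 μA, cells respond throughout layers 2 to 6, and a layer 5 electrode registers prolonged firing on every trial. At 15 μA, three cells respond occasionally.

Neither count answers her question. The prolonged firing marks UP states, which recruit cells indirectly. Because they often arise at currents too weak for direct spiking, staying beneath them loses real targets. Support for this ordering is slim, so she should test graded currents.

She should hold 75 μA and switch to phosphate-free, sulfate-free ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂. Once UP states vanish with the early field potential intact, she can count responders in that bath. Should bursts persist, she lowers the current, confirming that it still evokes them reliably in normal ACSF.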